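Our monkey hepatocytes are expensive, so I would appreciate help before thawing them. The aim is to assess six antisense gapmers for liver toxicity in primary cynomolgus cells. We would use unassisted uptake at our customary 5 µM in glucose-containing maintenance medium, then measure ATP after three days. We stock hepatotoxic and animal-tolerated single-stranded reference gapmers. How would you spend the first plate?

Spend it choosing the medium. In calcium-dosed Huh-7 hepatoma cells, glucose markedly blunts killing by one hepatotoxic gapmer compared with galactose. Whether monkey hepatocytes follow suit is unsettled, but you would underestimate toxicity if they do.

Compare your medium with a matched glucose-free version containing 10 mM galactose. In both, test no oligo and each reference at 5 µM. At 72 hours, subtract cell-free blanks and normalize to same-medium untreated cells. Adjust conditions if untreated or tolerated wells deteriorate. If nothing responds, verify uptake and extend exposure. Test your six wherever the references separate better, keeping glucose for a tie.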